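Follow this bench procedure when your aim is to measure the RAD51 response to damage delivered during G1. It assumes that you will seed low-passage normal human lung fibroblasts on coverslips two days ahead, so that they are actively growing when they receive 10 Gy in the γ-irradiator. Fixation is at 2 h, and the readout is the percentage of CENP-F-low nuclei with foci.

1. Put parallel coverslips in 50 ng/mL nocodazole 1 h before irradiation, and keep them in it until fixation. This step matters most, because unblocked fibroblasts can divide after exposure and produce RAD51-positive G1 daughters. Neither CENP-F nor a short EdU label reveals that origin.
2. Include vehicle and sham coverslips to account for solvent effects and background foci.
3. Stain all sets together for CENP-F, RAD51 and DNA, so that their counts are comparable.
4. Confirm that blocked samples lack anaphases and telophases and retain S/G2 foci, since the drug must stop division without suppressing the readout. If either check fails, try another mitotic inhibitor or live tracking.
5. Where early S or slipped cells could inflate the G1 count, try continuous EdU and score only EdU-negative, CENP-F-low, 2N nuclei.
6. Compare blocked and unblocked G1 nuclei to establish the signal's origin. Treat equal values as showing negligible carry-over, and a reduced value as the most that G1 contributes. If the signal disappears, record it as carry-over and retain the block in future runs.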